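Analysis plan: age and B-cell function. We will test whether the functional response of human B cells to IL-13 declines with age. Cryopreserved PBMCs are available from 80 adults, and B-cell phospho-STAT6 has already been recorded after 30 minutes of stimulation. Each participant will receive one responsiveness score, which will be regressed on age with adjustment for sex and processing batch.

The existing readings stop at 30 minutes, when a truncated, donor-variable IL-13Rα1 isoform still supports phosphorylation despite inhibiting subsequent responses. Regressing them on age could therefore misstate any functional decline.

We will instead incubate each participant's isolated B cells with and without IL-13 (20 ng/mL) for 24 hours. The model's outcome will be the stimulated minus unstimulated percentage of live B cells expressing CD23. Phospho-STAT6 will be secondary. Because support from human donors remains slight, we will also report how well the two measures agree.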